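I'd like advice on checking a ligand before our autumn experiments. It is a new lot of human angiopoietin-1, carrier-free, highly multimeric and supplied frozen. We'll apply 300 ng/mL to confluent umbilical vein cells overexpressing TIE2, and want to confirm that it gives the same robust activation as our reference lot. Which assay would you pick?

With any response that is concentrated in one place, I first ask whether it will survive being mixed with everything else. It can be lost if the responding portion contributes very little to the total. That is probably why weak, poorly oligomerized angiopoietins can look inert on blots despite activating TIE2 at cell junctions, and why they need staining before being dismissed.

You, though, are confirming a strong agonist. Multimeric angiopoietin-1 phosphorylates enough receptor to stand out in a lysate, and a lot too feeble to do so would fail your comparison anyway.

So go ahead and blot. Treat matched dishes with vehicle, the reference lot and the new lot, using equal doses and times. Lyse with phosphatase inhibitors, immunoprecipitate TIE2, and probe for phosphotyrosine and total receptor. Accept the lot if its normalized signal reproducibly matches the reference.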